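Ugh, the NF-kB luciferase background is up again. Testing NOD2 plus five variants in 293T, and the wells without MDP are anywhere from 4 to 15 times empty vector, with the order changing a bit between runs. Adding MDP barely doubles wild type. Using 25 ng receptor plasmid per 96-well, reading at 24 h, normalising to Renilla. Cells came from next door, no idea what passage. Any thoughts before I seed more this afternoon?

You're most likely using too much NOD2 plasmid. Overexpressed NOD2 signals without ligand, leaving little room for MDP to add anything. This afternoon, seed about 20,000 cells per well for a wild-type titration of 0, 0.1, 0.3, 1, 3, 10 and 25 ng, with and without MDP, in triplicate. Keep total DNA constant with empty vector. I'd expect the best window around 1 ng or below.

The same plate can distinguish the main causes:

1. If background falls and induction improves with less DNA, it was overexpression. Retest the variants at the best dose and one on either side. Dilute the plasmids so you pipette at least 2 microlitres, and use a reporter master mix.

2. If background falls but induction stays poor, suspect MDP or its delivery. Use a fresh aliquot of the active L-D isomer at 100 ng/ml, with a few wells at 1 microgram/ml. Add it at transfection, since the reagent helps it reach the cytosol, and read at 16 to 24 hours.

3. If empty-vector wells are also high or respond weakly to 10 ng/ml TNF for six hours, suspect the cells or reporter. Send spent medium for a mycoplasma test today and find a low-passage vial as your fallback. Avoid seeding from an overgrown flask.

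4. If raw firefly looks sensible but the ratios jump around, Renilla is the problem. Check your existing runs now for Renilla changing with construct or MDP. About 2 to 5 ng of TK-Renilla is a better choice than CMV, which responds to NF-kB.

I wouldn't interpret the variant order yet, since small differences in DNA quality or dose could shuffle it. Once the window is good, compare preps made together over three independent transfections, check expression by blot in a scaled-up well, and report basal and stimulated values separately. Fold induction alone can make a constitutively active variant look defective.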